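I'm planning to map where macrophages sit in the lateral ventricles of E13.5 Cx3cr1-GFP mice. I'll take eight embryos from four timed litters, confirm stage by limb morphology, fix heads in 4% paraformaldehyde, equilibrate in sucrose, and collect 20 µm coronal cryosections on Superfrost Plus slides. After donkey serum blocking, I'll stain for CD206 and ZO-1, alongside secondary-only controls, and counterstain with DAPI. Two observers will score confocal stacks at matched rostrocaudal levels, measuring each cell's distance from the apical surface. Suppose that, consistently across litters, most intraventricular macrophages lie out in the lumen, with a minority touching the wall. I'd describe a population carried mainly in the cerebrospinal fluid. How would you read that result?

Let's trace what happens to a macrophage between the living ventricle and the slide. We want its distance from the wall in life, but we measure it after fixation, sucrose, freezing and cutting, and the cell and the wall needn't move together through those steps.

Identity is a small worry, since GFP with CD206 marks macrophages reasonably well and the secondary-only controls cover background. ZO-1 should define the apical surface clearly. Section geometry matters more, because a cell attached to choroid plexus or curved wall just outside our 20 µm slice can appear free. Still, that is less convincing for cells far from any surface.

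The larger problem is that the wall is a coherent tissue, while a macrophage resting on it may be held by only a few fine contacts. Decapitation releases ventricular pressure, fixative and sucrose shift water, and ice forms in the fluid-filled cavity. The wall can retract while loosely attached cells peel away and end up in the lumen. Every litter gets the same treatment, so this displacement would be just as consistent as real biology, and both observers would faithfully record it.

We might argue that washing removes truly floating cells, making our luminal count conservative. That loss is plausible, but we have no reason to think it balances detachment. Indeed, cells that remain in an apparently empty lumen may have been tethered or deposited there during processing.

I would read the result as the distribution in processed sections, with a substantial risk that it understates wall attachment in life. I'm fairly confident it cannot establish carriage in cerebrospinal fluid. Before making that claim, I would add one check: two-photon time-lapse imaging of GFP cells in live embryos with the ventricles unopened, to see whether they drift freely or sit and crawl on the surfaces.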